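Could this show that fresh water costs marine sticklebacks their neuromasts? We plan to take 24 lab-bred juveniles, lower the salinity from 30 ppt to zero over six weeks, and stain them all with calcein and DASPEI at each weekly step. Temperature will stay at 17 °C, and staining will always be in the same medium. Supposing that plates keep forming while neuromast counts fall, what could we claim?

Best answer: Your treatment advances in step with the number of times each subject has been measured. In any design like that, an aftereffect of measuring can pose as a dose response.

Your freshest water coincides with your most often stained fish. Repeated DASPEI has been reported to make neuromast labelling unreliable in sticklebacks, so you could blame salinity for organs that are present but unlit. Good plate images are no reassurance, since calcein works weekly for about two months. You could claim only that fewer neuromasts were detected. The DASPEI effect has no known cause, and experience in other labs is mixed, so it is a possibility to test.

Keep one cohort for plates, with 0.2% calcein for 10 minutes weekly and nothing else. For neuromasts, rear enough extra fish to draw new ones at every step, alongside siblings held at 30 ppt. Give each calcein, then 0.025% DASPEI for 15 minutes a day or two later, and retire it. Compare the groups at equal plate counts. To learn whether restaining matters in your hands, also stain a few 30 ppt fish weekly throughout, and check them against the first-time fish at that salinity.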